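Anyone staining a bacterial film expects the ethanol rinse to bring the dye out for measurement. Yet treated films can hold back more dye than controls, possibly because their cells attach more densely. A real increase then stays on the glass, unseen until a second extraction with acetic acid releases it.

A protein chemist likewise expects to spin a cold mixture and keep the liquid. But particles of the signalling protein BAFF, coated with soluble receptor, precipitate on ice for unknown reasons, so nearly all the complex is in the pellet. The mechanisms differ, but in both cases the target sits in the part that nobody examines.

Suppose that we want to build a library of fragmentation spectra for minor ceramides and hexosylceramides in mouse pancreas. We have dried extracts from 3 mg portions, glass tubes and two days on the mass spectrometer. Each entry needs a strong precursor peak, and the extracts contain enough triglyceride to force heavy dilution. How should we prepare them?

Removing fat means creating a fraction that we won't inject. If we partition between hexane and methanol, the hexane becomes our stained glass or our pellet. Any ceramide going there weakens its peak, and rare species could be left out of the library. Nor can we just reclaim that layer wholesale, since the fat would come with it.

So we limit the loss, and here the controlling variable is known to be water. Taking anhydrous methanol as the reference, ceramide signal falls by roughly a quarter at 2% water and by more than half at 5%, with no evident shelter for any chain length. At 2%, most triglycerides and cholesteryl esters already leave, while hexosylceramides and phospholipids remain.

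Add 2 mL of hexane and 1 mL of methanol containing 2% water. Vortex three times for 30 seconds, spin for five minutes, and dry the lower layer under nitrogen at 30°C. Skip extra hexane washes, and reconstitute it more concentrated than the crude extract allowed.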